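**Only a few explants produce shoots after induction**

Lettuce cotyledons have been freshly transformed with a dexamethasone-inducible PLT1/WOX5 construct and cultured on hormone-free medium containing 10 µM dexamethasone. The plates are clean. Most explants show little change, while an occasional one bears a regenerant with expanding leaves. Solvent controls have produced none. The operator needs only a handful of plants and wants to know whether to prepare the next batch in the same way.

**Diagnosis.** The way the inducer is delivered becomes a concern when explants fill with globular structures that develop no further. This happens in stable PLT1/WOX5 tomato on dexamethasone medium. There, the remedy is an alginate bead loaded at 10 µM and placed on the upper leaf surface, which yields fewer embryos but allows them to mature.

The material here is freshly transformed lettuce, which does regenerate on dexamethasone medium, at low frequency. Occasional leafy regenerants are the expected outcome, and there is no mass of arrested embryos for beads to prevent.

**Action.** Continue with dexamethasone in the medium. Grow on the existing regenerants, root them, and confirm that they carry the construct. Keep a solvent control in the next batch.

Record confirmed, rooted plants per starting explant. To size that batch, divide the number of plants still needed by this yield and add spares, since an estimate based on a few regenerants is rough. Do not plan around yields from stable lines, because these do not predict how efficiently new transformants are recovered.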